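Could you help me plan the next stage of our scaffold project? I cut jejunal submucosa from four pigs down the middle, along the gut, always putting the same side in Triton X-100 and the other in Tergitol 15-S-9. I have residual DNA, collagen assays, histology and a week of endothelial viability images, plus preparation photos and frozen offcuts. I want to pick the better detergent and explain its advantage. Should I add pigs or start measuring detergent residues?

Start with your photos and offcuts, and see whether one side was smooth and the other wrinkled. Your cut can separate these regions, and your quality assays may not distinguish them. Smooth tissue can improve week-old endothelial viability by tens of percentage points, more than changing detergent does.

Because detergent followed side, your images cannot rank the treatments, even tentatively. More pigs cut that way would preserve the bias. Postpone the residue work and repeat as follows.

1. Remove the serosa, photograph both regions and cut along their boundary. Record thickness and native DNA.
2. Randomly allocate pieces of each region from every pig to both detergents. This is the essential change.
3. Culture for at least seven days, because early rankings can flip.
4. Calculate each pig's detergent difference within each region, then report means and confidence intervals across pigs. Pool regions only if those differences agree.
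5. Confirm the ranking across animals and against spreading or tube formation.

The regional effect is thinly documented and its cause is unknown, so also compare your two regions under each detergent.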